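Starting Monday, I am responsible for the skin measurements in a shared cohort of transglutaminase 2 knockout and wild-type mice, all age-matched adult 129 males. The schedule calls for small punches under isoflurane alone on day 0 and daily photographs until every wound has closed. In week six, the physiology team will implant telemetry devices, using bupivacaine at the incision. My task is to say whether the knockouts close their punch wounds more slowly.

Seeing bupivacaine on a schedule with this line makes me stop and think. Injected at the site before wounding, it slows early closure in these mice and can make knockouts and wild types look alike. Labs do not all see the same effect, which is why anyone using it that way should compare it with saline in their own animals.

So when does it enter this experiment? It is first given in week six, for the implant surgery. By then my punches will have closed and my last photograph will be on file. It makes no difference whether the drug works through inflammatory cells, tissue toxicity or nerves, because none of those can change a measurement already taken.

The schedule can therefore stand. I will wound the two genotypes together, take the daily pictures at a fixed distance and score them blind against their day 0 areas, as I would for any line. Then I will compare the closure curves in the ordinary way and report the gap, or the lack of a detectable one, as it appears.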